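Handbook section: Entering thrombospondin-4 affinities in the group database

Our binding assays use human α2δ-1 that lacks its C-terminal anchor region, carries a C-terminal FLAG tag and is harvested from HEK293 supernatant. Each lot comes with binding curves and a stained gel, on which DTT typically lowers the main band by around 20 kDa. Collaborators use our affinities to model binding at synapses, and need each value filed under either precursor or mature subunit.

Assign the category only after checking whether the reduced protein retains its C-terminus and its mass. This type of construct can be mostly precursor and still show a gel shift that resembles the departure of δ. Filing from the stain could attach a sound affinity to the wrong molecule.

1. Write down the loss expected from cleavage. Allow about 11 kDa for truncated δ, plus glycans and any tag residues not already counted. This sets the scale for step 4.

2. Blot reduced and unreduced samples with anti-FLAG. The tag would leave with δ, so signal remaining in the reduced main band identifies precursor. An antibody to the N-terminus cannot make this distinction.

3. Keep the 25 kDa region on the gel and membrane, because released, tagged δ runs there. Weak signal in that region with a strong upper band suggests minor processing.

4. Weigh the same lot with and without reduction. Use 10 mM DTT overnight at 4 °C, desalt, and acquire linear-mode MALDI-TOF spectra in sinapinic acid. Precursor should change by no more than about 0.1 kDa, far less than the loss in step 1. Never substitute sequence mass for the unreduced measurement, as glycans can add tens of kilodaltons.

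5. Require the blot and spectra to agree. Otherwise, repeat under denaturing conditions, since surviving disulphides can hold cleaved chains together.

6. File the affinity under the predominant form and note any minor species. Omit percentages, which neither method measures precisely.

7. Mark gel-only lots as provisional. Record both apparent sizes with the comment, "Processing is not established; the lot is probably mostly uncleaved, possibly with a small cleaved fraction." Do not extend that expectation to new hosts or truncations, which may behave differently.

8. Keep uncleaved lots for binding work, since they still bind thrombospondin-4. Tell the modellers that such material may not reproduce the mature subunit's channel regulation.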